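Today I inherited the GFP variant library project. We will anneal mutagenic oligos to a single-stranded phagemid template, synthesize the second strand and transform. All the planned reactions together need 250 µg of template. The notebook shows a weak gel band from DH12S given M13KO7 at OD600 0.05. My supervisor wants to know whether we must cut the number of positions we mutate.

Before shrinking the library, I should ask whether template really has to be scarce. In this host and helper combination, the harvest reflects the cells infected at the outset, and at 0.05 there were few. Waiting until 0.6 should give several times as much. Raising the helper dose beyond saturation would gain nothing, and expanding the infected culture might lose everything.

Since this does not hold in everyone's hands, I will first compare both densities at equal helper per cell, include a diluted culture, and run proteinase K digests of the particles on a gel.

If that agrees, I will bring 200 mL to 0.6 and add 3 × 0.6 × 8 × 10⁸ × 200, or about 3 × 10¹¹ pfu. After 30 minutes standing and 90 shaking, it gets 75 µg/mL kanamycin and stays at that volume overnight. I will purify by anion exchange, because silica or phenol-chloroform alone can compromise second-strand synthesis. One good flask could cover us, so I will recommend keeping every position for now.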